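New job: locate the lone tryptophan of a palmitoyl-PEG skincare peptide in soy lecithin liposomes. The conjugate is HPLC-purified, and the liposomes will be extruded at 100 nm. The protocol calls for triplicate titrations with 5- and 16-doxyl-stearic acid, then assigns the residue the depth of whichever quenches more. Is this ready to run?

Fluorescent synthesis leftovers would be the obvious worry, but purification covers that. I'm less happy that the winning probe supplies the depth. A label on a floppy chain has a whole range of positions, and can win far from its advertised one.

In POPC, an anchored peptide's water-exposed tryptophan can respond to 16-doxyl and not to 5-doxyl, probably because the deep label loops back to the interface. With my anchor and lipid that's only a suspicion, but I could end up reporting a surface residue 1–2 nm too deep.

So I'll amend the protocol first. If only 16-doxyl quenches, I assign no depth and verify that both probes got in. Location will come from acrylamide titrations, excited at 290 nm, and emission spectra, each with and without liposomes and alongside untagged peptide. I'll establish binding from the di-8-ANEPPS excitation ratio, because peptide left in solution would also seem exposed. Bound but still accessible means surface. I'll write "buried" only if strong acrylamide protection comes with a blue shift.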